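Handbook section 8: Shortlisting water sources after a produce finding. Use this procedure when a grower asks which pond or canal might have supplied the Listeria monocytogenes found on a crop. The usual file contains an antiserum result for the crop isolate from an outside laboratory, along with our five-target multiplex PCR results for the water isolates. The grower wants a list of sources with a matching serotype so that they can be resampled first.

1. Keep sources yielding only prs plus LMOf2365_2059 under consideration. This "1/2b" pattern also arises in waterborne 4b strains lacking LMOf2365_1900, and in 1/2a strains that lost lmo0737 and gained LMOf2365_2059.
2. Skip repeat PCR, because the same genes will give the same bands.
3. Confirm those isolates by core-genome clustering with serotyped references, or with full O and H antisera. O antigens distinguish 4b from 1/2b, and H antigens distinguish 1/2a from 1/2b.
4. Draw up the shortlist after confirmation, since a false mismatch could exclude the real source.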